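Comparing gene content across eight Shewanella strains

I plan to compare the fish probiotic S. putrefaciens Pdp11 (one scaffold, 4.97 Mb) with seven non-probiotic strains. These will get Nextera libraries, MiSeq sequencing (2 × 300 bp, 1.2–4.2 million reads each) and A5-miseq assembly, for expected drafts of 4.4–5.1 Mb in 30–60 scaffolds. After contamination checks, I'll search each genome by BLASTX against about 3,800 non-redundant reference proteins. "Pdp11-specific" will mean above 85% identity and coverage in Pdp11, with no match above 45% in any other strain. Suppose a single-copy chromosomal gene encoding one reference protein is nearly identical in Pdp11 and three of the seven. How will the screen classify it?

The main way this gene could be misclassified is by falling into assembly gaps in the comparison strains. Even your smallest run gives roughly 70-fold raw coverage, and drafts of 30–60 scaffolds at the expected genome size should contain nearly all the single-copy sequence. Breaks mostly occur at repeats such as rRNA operons and insertion sequences, although Nextera can also underrepresent AT-rich stretches. A gene split at a break would usually still give a strong partial match. More importantly, a false call requires it to be missed in all three carriers. Even a pessimistic 2% loss per assembly gives roughly one chance in 100,000 if losses are independent. Shared sequence context would raise that, but nothing here suggests an unusually difficult locus.

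The search settings could also lose a real match. If whole scaffolds are used as BLASTX queries, a cap on reported targets can discard hits, because a long scaffold encodes hundreds or thousands of proteins. Setting the cap above your database size, or querying individual genes, removes that possibility.

The screen should classify the gene as shared, and therefore not Pdp11-specific. Provided it closely matches the reference protein, it will pass the 85% criteria in Pdp11, but the three carriers will give almost equally strong matches, far above the 45% cutoff. Any one of them is enough to exclude it, regardless of its absence from the other four. For genes that do come out as specific, mapping the other strains' raw reads to the Pdp11 locus is a quick confirmation.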